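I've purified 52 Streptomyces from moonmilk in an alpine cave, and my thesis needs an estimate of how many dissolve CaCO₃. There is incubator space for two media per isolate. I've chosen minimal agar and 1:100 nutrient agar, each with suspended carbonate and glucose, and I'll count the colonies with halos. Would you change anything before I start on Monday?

Yes, use both slots for minimal agar with 2 g/l CaCO₃, one without added sugar and one with 5 g/l glucose. Glucose can favour halos on dilute nutrient agar yet block them on minimal agar, so your present pair could miss most dissolvers.

Spot all 52 on both and read against uninoculated plates after four weeks at 28°C. Report each medium's positive fraction, plus the fraction clearing either as a lower bound. This effect is not established across caves, so compare how many clear exclusively with and exclusively without sugar.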